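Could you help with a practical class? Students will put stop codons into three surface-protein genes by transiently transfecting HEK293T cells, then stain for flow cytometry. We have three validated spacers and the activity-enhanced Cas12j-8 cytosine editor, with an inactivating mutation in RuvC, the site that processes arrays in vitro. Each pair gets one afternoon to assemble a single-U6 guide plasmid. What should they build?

Your editor lacks an activity that biochemistry says it needs, but your students will use it in living cells. A dependence found among a handful of purified molecules doesn't always survive that move, so it pays to ask what happens in cells before engineering around it.

The obvious workaround would be tRNAs or ribozymes to free each guide. That underestimates the plain array, and two tRNAs alone would make the students' insert about 80% longer. Engineered, RuvC-dead Cas12j-8 edits three sites in HEK293T cells from repeats and spacers about as well as from separate guides, apparently even without a 3′ ribozyme. This is an unexplained observation with a small evidence base, so pilot your own set before term.

Have them clone repeat, spacer 1, repeat, spacer 2, repeat, spacer 3 and the terminator after U6, reusing your validated sequences. With 36-base repeats and 18–20-base spacers, order about 170–175 bases plus cloning ends. In the pilot, sequence the targets after transfecting the array, each single guide, or all three single guides together, using equal editor and total guide DNA. If the array keeps pace with the mixture, give it to the class with nothing added.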